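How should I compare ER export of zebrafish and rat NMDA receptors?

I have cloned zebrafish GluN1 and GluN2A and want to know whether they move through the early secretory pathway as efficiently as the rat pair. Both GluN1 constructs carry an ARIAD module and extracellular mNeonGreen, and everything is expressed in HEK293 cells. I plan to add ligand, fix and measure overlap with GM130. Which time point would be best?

Use 60 minutes, and measure surface delivery. Mammalian GluN1/GluN2A can arrive there while its GM130 overlap never budges, so matching Golgi curves would not establish equal export.

Label fixed, unpermeabilized cells with anti-mNeonGreen, subtract background, divide by native green fluorescence and express the result relative to released rat receptors. Include no-ligand controls.

Reports are mixed, and fish subunits may behave differently, so try both readouts on each species first. GluN1/GluN3A, which should become Golgi-enriched between 0 and 30 minutes, will show whether your imaging can detect accumulation.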